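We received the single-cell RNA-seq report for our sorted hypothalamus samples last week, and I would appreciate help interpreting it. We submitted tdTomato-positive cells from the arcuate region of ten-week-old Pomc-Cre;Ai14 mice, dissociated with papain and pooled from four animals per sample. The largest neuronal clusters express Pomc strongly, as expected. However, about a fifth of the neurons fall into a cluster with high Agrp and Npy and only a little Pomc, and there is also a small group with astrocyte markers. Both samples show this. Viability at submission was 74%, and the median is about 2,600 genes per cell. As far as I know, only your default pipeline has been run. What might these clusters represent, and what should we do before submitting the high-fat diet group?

The Agrp/Npy cluster most likely contains real AgRP neurons. Many transiently express Pomc during development, which switches Ai14 on permanently, so your sort captures the Pomc lineage. Their trace Pomc could be genuine or ambient RNA. Doublets are less likely, since they should express both programs strongly.

The astrocyte group could be cells carried through with fluorescent debris, lineage-labeled glia or tanycytes, which share several markers. Your gene counts are reasonable, although 74% viability could increase ambient RNA.

Before submitting, I would do the following:

1. Run SoupX and scDblFinder on each sample. A real AgRP cluster should survive both.
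2. Realign with the reporter transcript, including WPRE. Expression above ambient levels in glia favors lineage labeling, while Rax and Crym point to tanycytes.
3. Check sections by RNAscope for Pomc, Agrp and tdTomato. Red cells with Agrp and little Pomc would confirm the explanation.
4. Keep the same line and protocol if you can analyze the populations separately. Classify them using several markers, since diet can alter Pomc and Agrp. If you need only adult POMC neurons, use Pomc-eGFP or adult-induced Pomc-CreERT2, with new controls.
5. Plan at least three independent pools per diet, processing age- and sex-matched chow controls alongside, with a viability dye in the sort. Compare by pseudobulk within each cell type, since the pool is your replicate.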